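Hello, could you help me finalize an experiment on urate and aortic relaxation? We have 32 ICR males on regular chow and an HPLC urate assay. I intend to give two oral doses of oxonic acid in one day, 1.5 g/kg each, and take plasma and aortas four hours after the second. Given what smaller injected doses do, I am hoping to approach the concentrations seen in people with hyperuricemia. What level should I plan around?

Plan around your saline concentration. Uricase blockade seems incomplete on that schedule, even when continued for three days, so injection data can badly overpredict the four-hour value. This may not hold in every laboratory, as results are mixed, so test it before using all 32 mice.

First, reconsider the target. Giving 1.5 g/kg inosine with each dose yields only about 120 µM, well short of human hyperuricemia.

Next, set up small saline, oxonic acid, inosine and combination groups. Measure plasma roughly one, two, four and eight hours after dosing, and let those curves decide your regimen and harvest time. This step matters most.

If you prefer to avoid inosine, pilot oral potassium oxonate at 250 mg/kg once daily for seven days. It can increase urate in Kunming mice, but comes with kidney injury, so assess renal damage and establish the rise in your strain.

Finally, if you adopt the combination, compare its aortas with those from inhibitor-only mice, and check inosine alone for vascular effects. Measure aortic urate too if your hypothesis depends on tissue uptake.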